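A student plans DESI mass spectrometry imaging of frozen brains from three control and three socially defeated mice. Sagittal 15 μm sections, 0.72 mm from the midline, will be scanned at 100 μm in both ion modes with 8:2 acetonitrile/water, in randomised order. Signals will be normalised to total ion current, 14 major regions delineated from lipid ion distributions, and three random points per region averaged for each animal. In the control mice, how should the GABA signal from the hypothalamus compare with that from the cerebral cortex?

The hypothalamus is rich in GABAergic neurons and terminals, and holds roughly twice the GABA concentration of cortex or more. A section 0.72 mm from the midline includes both, so the question is whether handling could erase that contrast.

Freezing and thaw-mounting deserve a thought, because glutamate decarboxylase keeps making GABA after death. With prompt freezing and drying, however, this mainly raises absolute levels, and it tends to add more in regions already rich in GABA. The sections meet no wash or fixative that would remove it. The aqueous acetonitrile spray dissolves GABA and can move it slightly, but over distances far smaller than the millimetres separating these regions.

The spray also extracts lipids and salts, which affect both ion suppression and the total ion current used for normalisation. To reverse the ranking, these would have to favour cortex by roughly twofold or more. That would be a concern when comparing against dense white matter, but is unlikely between two predominantly grey matter regions.

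You should expect a clearly higher GABA signal in the hypothalamus than in the cortex, most readily seen at m/z 104.07 in positive mode. The ranking should hold, although the signal ratio will not be an exact concentration ratio.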